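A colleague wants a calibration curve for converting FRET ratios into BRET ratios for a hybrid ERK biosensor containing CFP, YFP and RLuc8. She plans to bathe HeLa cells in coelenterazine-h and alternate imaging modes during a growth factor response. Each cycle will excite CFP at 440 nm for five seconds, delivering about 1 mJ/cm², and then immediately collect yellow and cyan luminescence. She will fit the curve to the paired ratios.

This schedule would bias the curve. That excitation itself depresses cyan luminescence and elevates the BRET ratio, so each pair would overstate BRET. Light output recovers within two minutes.

Moving to 490 nm solves this for CRY2 stimulation, but CFP absorbs poorly there, so she should change the timing. First, she should expose unstimulated sensor cells with substrate and follow both channels and their ratio for three minutes to establish the return to baseline. She should then collect BRET before FRET in every pair, leaving at least that recovery interval between cycles.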